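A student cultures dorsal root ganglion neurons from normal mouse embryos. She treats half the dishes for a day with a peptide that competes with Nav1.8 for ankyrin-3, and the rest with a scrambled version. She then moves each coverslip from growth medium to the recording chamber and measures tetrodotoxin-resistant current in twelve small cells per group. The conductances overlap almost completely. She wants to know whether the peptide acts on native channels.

**1. How do such overlapping measurements arise?**

Whole-cell current comes from channels at the surface, and in resting neurons it depends little on ankyrin-3 binding. Protein kinase A probably delivers extra channels, which ankyrin then shields from endocytosis. Her cells were neither sensitized nor injured, so active and inert peptides would look alike. Patching more of them is unlikely to help.

**2. What should she change?**

She should keep the 24-hour pretreatment, then apply 8-Br-cAMP at 250 µM for 30 minutes at 37°C just before patching each coverslip. Most cells should go to stimulated peptide and stimulated scramble groups, recorded alternately within equally short windows. Smaller unstimulated groups serve as checks.

**3. What would make the answer convincing?**

Stimulation must first increase conductance in scrambled controls, or a negative result says nothing about the peptide. Activity then appears as lower conductance than stimulated scramble, by very roughly a third, with a culture-adjusted confidence interval excluding zero. That size rests on little evidence, so she should calibrate it in a pilot. A reduction at rest calls for checking toxicity or direct block.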